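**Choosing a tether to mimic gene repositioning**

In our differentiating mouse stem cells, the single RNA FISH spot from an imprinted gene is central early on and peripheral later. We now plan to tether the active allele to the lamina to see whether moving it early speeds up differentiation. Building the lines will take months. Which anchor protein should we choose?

First establish that the allele moves. A single compact RNA focus can lie far from both gene copies, so you have only shown a change in RNA position.

At both stages, detect the RNA with a biotinylated probe and tyramide, then denature and probe the locus DNA in another colour. Measure each spot's 3D distance to the nearer of the two alleles. If spots consistently fall within your resolution-based cutoff, say 1 µm, remeasure the shift using the tagged DNA. If many fall outside, find a validated allele tag before building anything.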